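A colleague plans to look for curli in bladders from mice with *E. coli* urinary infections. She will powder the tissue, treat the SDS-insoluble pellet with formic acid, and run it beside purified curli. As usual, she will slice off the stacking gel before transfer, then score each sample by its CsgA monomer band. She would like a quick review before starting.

Tissue can contain curli and show no monomer, even beside a good standard. This is known from the colon of mice infected with *Salmonella* Typhimurium, where anti-curli signal stays in the well after one acid treatment, likely as incompletely depolymerized fiber. Whether *E. coli* in bladder behaves that way is not established, but her plan would hide it if it did.

She should leave the stacker and wells on, and try repeated extraction in a pilot. She can divide a pooled powder expected to contain curli into two 50 mg portions, boil each in SDS sample buffer, and wash the pellets twice in water. One gets a single cycle and the other gets three. A cycle is 500 µL of 90% formic acid, added in the hood, then 1 hour at −80°C and 24 hours in an acid-compatible freeze-dryer. Both extracts go unboiled onto one gel, beside the standard and matching preparations of uninfected bladder.

Any bandless sample should be described as "CsgA not detected." If three cycles strengthen the subunit bands, one is under-detecting, and she should adopt three for the whole series.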